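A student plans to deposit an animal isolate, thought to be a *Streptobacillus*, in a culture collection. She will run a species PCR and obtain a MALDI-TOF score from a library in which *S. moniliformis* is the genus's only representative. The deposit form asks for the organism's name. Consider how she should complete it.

**Would a score above 2.0 and a positive PCR establish the species?**

No. With this library, a sister species can produce both.

**Will her instrument make that mistake?**

Outcomes differ by lab, and the frequency is unsettled. She should check by sequencing several high scorers together with a known *S. moniliformis*.

**What should she write?**

She should write "*Streptobacillus* sp.", adding the species only after near-complete 16S matches the type strain at 99.8% or better and a combined *groEL*, *recA* and *gyrB* tree groups her isolate within that species.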